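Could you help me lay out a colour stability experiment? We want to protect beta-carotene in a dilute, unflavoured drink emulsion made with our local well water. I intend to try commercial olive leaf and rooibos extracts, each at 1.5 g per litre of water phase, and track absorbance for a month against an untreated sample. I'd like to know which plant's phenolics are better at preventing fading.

Your design needs three pH readings before you make any emulsion. A commercial extract can be much more acidic than its advertised compounds suggest. This is known in milk-free margarine, where a green tea extract at roughly 0.2% moves the water from close to pH 8 to just above 4, far lower than catechins alone could take it. Your plants and lower dose fall outside that case, so assume no particular pH for either powder. If they leave the drink at different values, your ranking would mix their antioxidant action with any effect of acidity on fading.

Make up the drink's complete water phase with your well water, since its buffering sets the size of any shift. Divide it into three portions, dissolve one extract in each of two at 1.5 g/L, and measure all three with a calibrated electrode.

Use the lower of the two extract readings as your common target. Bring the other extract and an extract-free portion to it with dilute hydrochloric acid, then emulsify. Keep your untreated sample too, but choose the extract that retains more colour relative to the adjusted control.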